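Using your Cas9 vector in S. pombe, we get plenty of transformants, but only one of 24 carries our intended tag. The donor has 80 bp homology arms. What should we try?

My best bet is that most of your colonies never experienced a cut. Effective Cas9 cutting at most loci kills most cells that don't edit the site, so plentiful untagged transformants suggest a weak guide or inactive plasmid. Arms of 80 bp are normally adequate in pombe.

To check, transform equal amounts of no-guide vector, guide plasmid alone, and guide plasmid plus donor. A working guide should give far fewer colonies than the no-guide vector, with some rescue by donor. Also sequence the target in about eight negatives. Intact sites point to poor cutting, while indels point to a donor problem or recutting. If the locus won't amplify and has no essential gene between it and the telomere, test a distal sequence by PCR, since cells may survive efficient cutting there by losing the tip and acquiring a new end.

I'd work through these in order:

- If cutting is poor, verify the guide insert and plasmid integrity, then try two or three other guides. Pick small, slow colonies, because Cas9 slows growth and the large ones often carry inactivated plasmids.
- If the tagged allele retains the target, Cas9 will cut it again. Choose a guide that the insertion disrupts, or put silent PAM or seed changes in the donor.
- If the cut is far from the insertion point, repair can finish without copying the tag. Aim for within about 10 to 20 bp.
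- If cutting works and the design is sound, use about 1 µg or more of purified donor. For a large tag such as GFP, extend the arms to 300 to 500 bp. Cells synchronized in G1 by nitrogen starvation can also improve transformation and editing.

Screen with primers outside both arms, and add a tag-specific junction PCR, since the shorter untagged product can dominate in mixed colonies. If efficiency stays low, use a tag with a kanMX or natMX marker, or try the other terminus if the tagged cells look sick.

Your one positive may be all you need. Streak it without selection to lose the plasmid, sequence across the whole insertion, and confirm expression and normal growth.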